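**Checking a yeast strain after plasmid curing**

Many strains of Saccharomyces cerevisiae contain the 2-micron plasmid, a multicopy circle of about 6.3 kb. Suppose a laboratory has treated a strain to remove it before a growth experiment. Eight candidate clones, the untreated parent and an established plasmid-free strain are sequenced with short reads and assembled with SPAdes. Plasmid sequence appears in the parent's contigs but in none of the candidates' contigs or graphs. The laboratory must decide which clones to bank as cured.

Evidence of curing has to come from the reads. An assembler can eliminate a well-sequenced plasmid completely, and because its contigs and final graph share one simplification process, their agreement adds little. Recovery in the parent does not guarantee recovery in a clone. Such loss is known in bacteria, while its frequency in yeast is uncertain. Comparing each assembly with its reads shows whether it happened here.

1. Align each clone's trimmed reads to a reference containing both its own assembly and the plasmid.
2. Divide covered plasmid bases by plasmid length to obtain breadth. Divide median plasmid depth by median chromosomal depth to obtain relative depth.
3. Calibrate both values on the parent and the plasmid-free strain, keeping only one copy of the plasmid in the parent's reference.
4. Reject clones with nearly full breadth at parent-like depth, whatever their assemblies show.
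5. Follow up weak signals by PCR on the sequenced extract, since they may reflect contamination or a few remaining carrier cells.

Bank clones with ample chromosomal depth and no plasmid-specific coverage, recording the plasmid as "not detected in the reads".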